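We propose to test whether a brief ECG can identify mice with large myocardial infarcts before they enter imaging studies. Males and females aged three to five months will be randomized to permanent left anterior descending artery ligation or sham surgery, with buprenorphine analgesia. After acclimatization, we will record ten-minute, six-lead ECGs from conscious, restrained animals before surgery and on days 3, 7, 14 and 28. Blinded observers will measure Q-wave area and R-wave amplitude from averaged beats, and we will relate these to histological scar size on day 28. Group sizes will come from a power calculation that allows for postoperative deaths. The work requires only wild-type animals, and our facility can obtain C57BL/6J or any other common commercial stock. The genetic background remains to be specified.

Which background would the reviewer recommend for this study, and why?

The study depends on pairing an early ECG with a scar measured on day 28, so only animals that survive four weeks can contribute to the main analysis. The background matters chiefly through its effect on which animals those are.

C57BL/6J is the customary choice, but after permanent ligation it is prone to left ventricular rupture, mostly between days 3 and 7. Rupture falls most heavily on males with large transmural infarcts. The mice reaching histology would therefore tend to have smaller infarcts than those recorded on day 3, and the surviving males would be more strongly selected than the females. The ECG would be validated in a sample depleted of the very animals it is meant to identify, and an apparent sex effect could arise from survival alone. Allowing for deaths in the power calculation restores numbers but does not remove this selection. Randomization and blinding cannot remove it either.

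Nothing in the proposal requires that cost, since there is no engineered allele whose background must be matched. Among the alternatives, 129 strains are also very susceptible to rupture. BALB/c mice rupture less often, but they can develop spontaneous epicardial calcification, and DBA/2 and C3H mice tend to calcify injured myocardium. Such lesions could complicate both the electrical signal and the histology. Outbred CD-1 mice would be workable, although they add genetic variation to a first validation.

FVB/N mice are inbred, readily available and comparatively resistant to rupture, while still forming substantial scars after ligation. Their retinal degeneration should not matter, because no measurement depends on vision. They are active animals, which could add movement artifact, but acclimatization and beat averaging already address that. Baseline recordings and sham controls will account for their normal waveform, though any resulting threshold should be regarded as specific to the strain.

I recommend FVB/N in both sexes. I am confident that rupture would put a C57BL/6J study at risk of bias, and moderately confident that FVB/N is the best replacement. My one request is that animals dying early undergo necropsy with infarct measurement, so that any remaining selective loss is visible.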